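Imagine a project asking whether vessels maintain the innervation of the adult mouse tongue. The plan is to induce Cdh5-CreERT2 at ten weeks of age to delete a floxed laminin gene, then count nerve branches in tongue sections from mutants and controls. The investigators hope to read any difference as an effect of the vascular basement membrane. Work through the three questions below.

Which other cells could account for a difference?

Perineurial cells could. In dorsal skin induced at day 17, this driver recombines in these nerve sheath cells as well as in endothelium. Adult tongue is a different organ at a different age, so it needs its own check.

How should that check be done?

Induce mice carrying a sensitive reporter, such as tdTomato, at the planned age and dose. Stain thick tongue sections for CD31 and neurofilament. By confocal microscopy, search for reporter-positive, CD31-negative sleeves around bundles of more than five fibers. Tubular shape and VE-cadherin staining cannot distinguish these from vessels.

What should follow from each outcome?

If vessels are well labeled and such sleeves are absent, perineurial deletion is an unlikely explanation, and the project can proceed. If sleeves are labeled, assign the phenotype to "Cdh5-expressing cells" and test whether sheath cells, or labeled Schwann or mural cells, express and lose the laminin gene. Credit endothelium if none does, and otherwise repeat the deletion with an endothelial driver proven to spare them.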